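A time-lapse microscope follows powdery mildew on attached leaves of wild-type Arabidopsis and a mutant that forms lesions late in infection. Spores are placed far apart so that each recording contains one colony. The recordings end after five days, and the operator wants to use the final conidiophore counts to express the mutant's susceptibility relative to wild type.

Conidiophores accumulate while living cells feed the fungus. If lesions begin at time L and recording ends at T, any associated restriction acts for roughly max(0, T − L). Sparse inoculation can push L beyond T, making a resistant mutant look normal.

Therefore, advance L by applying about 100 conidia/mm², and extend T to seven days. Since colonies then merge, compare genotypes by conidiophores divided by area across random fields, including dead ones. Retain sparse recordings for early growth. These values are provisional, so verify that lesions precede scoring by about three days.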